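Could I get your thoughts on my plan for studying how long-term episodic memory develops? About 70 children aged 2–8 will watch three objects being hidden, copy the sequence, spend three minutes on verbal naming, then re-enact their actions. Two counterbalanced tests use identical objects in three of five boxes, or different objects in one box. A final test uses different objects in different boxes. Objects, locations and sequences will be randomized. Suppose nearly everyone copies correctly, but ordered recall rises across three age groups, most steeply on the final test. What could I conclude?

The sequence must first be noticed, understood and performed. Accurate copying shows that even the youngest children manage this, although it does not guarantee equally strong encoding.

It must then survive the delay. Visuospatial working memory improves with age, and verbal naming does not specifically block it. However, unrehearsed contents fade over seconds, so this explanation requires young children to rehearse continuously for three minutes while naming things. That is unlikely, especially with the boxes out of sight, and recall should depend mainly on long-term memory.

At retrieval, the sequence competes with earlier ones. The combined test always comes last, when interference and fatigue are greatest, and both tend to affect younger children more. Randomizing objects and locations does not remove this, and it could plausibly account for a modestly steeper slope. Errors borrowed from earlier tests would point to interference.

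The supported conclusion is that delayed, episodic-like memory for ordered events improves between ages two and eight, beyond the ability to imitate them. Whether encoding, retention or retrieval improves remains open. The steeper final slope is consistent with developing object, place and order binding, but attributing it specifically to binding would require counterbalancing that test too.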